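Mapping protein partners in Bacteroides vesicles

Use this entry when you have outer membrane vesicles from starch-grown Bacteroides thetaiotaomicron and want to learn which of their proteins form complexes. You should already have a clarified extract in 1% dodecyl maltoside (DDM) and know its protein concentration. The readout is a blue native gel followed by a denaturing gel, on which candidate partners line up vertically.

1. Chill the extract and reserve a control portion. Direct loading can smear away the alignment, possibly because clarification leaves solubilised lipid behind.
2. Dilute 300 µl with 2.7 ml of native buffer containing 0.5% DDM, then reconcentrate to 300 µl on a 100 kDa regenerated cellulose ultrafilter. This wash is the essential step, and tighter filters would accumulate detergent.
3. Start at 3,000 × g and mix between short spins to limit local overconcentration.
4. Rewash a portion with 0.1% DDM to see whether more washing helps.
5. Reassay protein and test the filtrate, since small targets can escape.
6. At loading, add G-250 to a quarter of the DDM concentration to give complexes charge.
7. Compare equal loads after zero, one and two washes, because the supporting evidence is qualitative and narrow. Keep the least washing that resolves spots, as new subcomplexes may indicate dissociation.
8. If smearing continues, use a detergent-containing glycerol gradient to enrich the target before electrophoresis.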